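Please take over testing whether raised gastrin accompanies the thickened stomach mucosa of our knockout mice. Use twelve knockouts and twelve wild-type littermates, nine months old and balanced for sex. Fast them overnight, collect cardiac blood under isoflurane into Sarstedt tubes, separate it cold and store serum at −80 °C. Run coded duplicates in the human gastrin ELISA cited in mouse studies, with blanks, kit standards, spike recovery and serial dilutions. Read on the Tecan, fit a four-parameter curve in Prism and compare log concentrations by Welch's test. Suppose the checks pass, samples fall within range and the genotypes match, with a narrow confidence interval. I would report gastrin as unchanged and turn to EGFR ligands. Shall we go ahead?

A match means something only if this kit would have registered a rise in mouse gastrin. Does any planned check show that? Mouse and human gastrin share their amidated end but differ elsewhere, so recognition depends on the antibodies, and being cited does not establish it. Standards and kit spikes test the human peptide, while a cross-reacting serum component can dilute linearly. If background supplied most of the signal, every check could pass and the genotypes would match tightly, whatever their gastrin. Fasting and handling worry me less, since a sustained excess should survive both.

I would therefore first run sera from four mice with established hypergastrinaemia, such as mutants that cannot secrete acid, beside four matched normal controls, all fasted and processed like ours. If the kit separates them by roughly the expected amount, a match supports reporting unchanged fasting gastrin and turning to EGFR ligands. If separation is absent or strongly compressed, the null is uninformative, and I would remeasure reserved aliquots by a mouse-validated radioimmunoassay.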